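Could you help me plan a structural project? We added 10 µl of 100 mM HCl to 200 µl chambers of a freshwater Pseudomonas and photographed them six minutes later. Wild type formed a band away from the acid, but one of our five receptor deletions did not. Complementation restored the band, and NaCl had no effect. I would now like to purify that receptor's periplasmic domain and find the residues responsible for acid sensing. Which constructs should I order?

Check the receptor assignment before ordering anything. Your dose mixes to 4.8 mM and may acidify the whole chamber, so the bandless mutant could still flee gradients normally. Neither complementation nor NaCl separates those effects.

Deliver 25–100 mM HCl through a microinjection needle, at about 0.4 picoliters per minute into 270 µl, leaving bulk pH unchanged. Film from five seconds before insertion to 30 seconds after. Compare clearing by wild type, single deletions and combined deletions, because receptors can cover for each other. Build constructs for those whose loss, alone or together, abolishes escape.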